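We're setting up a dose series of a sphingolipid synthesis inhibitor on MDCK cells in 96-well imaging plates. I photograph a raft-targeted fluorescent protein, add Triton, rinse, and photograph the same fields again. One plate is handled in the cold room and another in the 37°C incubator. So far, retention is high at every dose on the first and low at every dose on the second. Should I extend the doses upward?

Change the extraction temperature before raising the dose. Flat curves are what you would expect if chilling protects even weakened membranes and warming strips even healthy ones. The drug may already be working.

Begin with untreated plates at several settings between your two, and pick the one where signal is mostly retained but starting to slip. Try 20°C first, bearing in mind that it is a tentative figure borrowed from blot assays.

Run your existing doses at that fixed setting on a temperature-controlled plate block, with detergent and rinse already equilibrated. Give every well the same exposure, and scatter doses across positions, because a warm edge could now imitate a drug effect.

For each well, divide background-corrected fluorescence after extraction by that before, excluding detached cells. Average wells within each run, perform at least three independent runs, and test a preselected dose against vehicle with Welch's t-test.

Keep cold and warm reference plates, plus cytosolic GFP wells that should empty completely. Loss seen only on the intermediate plate indicates a looser association that is still present.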